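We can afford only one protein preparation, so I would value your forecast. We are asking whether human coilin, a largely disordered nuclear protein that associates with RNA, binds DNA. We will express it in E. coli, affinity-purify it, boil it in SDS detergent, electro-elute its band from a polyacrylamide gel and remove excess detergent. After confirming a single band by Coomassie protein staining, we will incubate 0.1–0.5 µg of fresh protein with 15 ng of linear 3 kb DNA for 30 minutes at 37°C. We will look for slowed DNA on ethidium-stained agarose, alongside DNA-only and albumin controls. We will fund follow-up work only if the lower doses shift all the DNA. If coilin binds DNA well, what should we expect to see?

Is there enough protein to shift everything? Coilin is about 63 kDa, so 0.1–0.5 µg is 1.6–8 pmol, while 15 ng of 3 kb DNA is about 8 fmol. That gives 200 to 1,000 proteins per DNA molecule. It sounds ample, but the DNA weighs about 2 MDa and needs many bound proteins to slow visibly on agarose. The low dose works only if a fair share of the coilin is available.

Would boiling ruin it? A largely disordered protein has little structure to lose, and binding through basic stretches should recover. Leftover SDS could cover those stretches, but there is a removal step, and dilution into the reaction favours further release. I rank both as lesser concerns.

What else could accompany a single Coomassie band? That stain does not reveal nucleic acid, and an RNA-associating protein meets abundant RNA in an E. coli lysate. Boiling and electrophoresis should remove most of it, but RNA fragments come in many lengths, and those migrating alongside coilin would be electro-eluted with it and could rebind. No nuclease step is listed.

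Would so little matter? RNA at a tenth of the protein mass would contribute 10–50 ng per reaction, against only 15 ng of DNA. That is about twenty nucleotides per coilin, enough to occupy a binding patch. Each extra dose of protein also brings more competitor, and any preference for RNA would worsen the effect. Neither albumin nor DNA alone would expose this.

Even if coilin binds DNA well, my forecast is little or partial shifting at the lower doses, with clearer retardation or smearing near the top. I am moderately confident, enough to think your funding rule risks rejecting a real binder. Treat the one preparation with RNase before the gel step, which then separates out the enzyme, and check the final protein for nucleic acid by its 260/280 absorbance ratio. Only with a clean reading should an incomplete shift count against funding.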